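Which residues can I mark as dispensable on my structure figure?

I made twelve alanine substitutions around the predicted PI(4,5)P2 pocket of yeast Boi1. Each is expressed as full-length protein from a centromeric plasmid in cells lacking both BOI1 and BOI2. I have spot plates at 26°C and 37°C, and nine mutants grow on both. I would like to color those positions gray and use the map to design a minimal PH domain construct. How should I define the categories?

Best answer: Each spot reflects both the damage to your protein and the state of the cell around it. Heat can destabilize a mutant, but it also raises PI(4,5)P2, which may prop up a weakened pocket. A mutant can therefore fail at 35°C yet grow at 37°C, so your gray positions could include important residues.

Before coloring anything, spot all twelve beside wild type at 26, 30, 35, and 37°C in incubators checked with a thermometer. Score after two days, and repeat any recovery at the top temperature. Color each position by its worst growth relative to wild type, and show all four temperatures alongside. Until then, label the nine "grows at 26°C and 37°C; intermediate temperatures untested." Reversal is known from only a few related alleles, so your plates must decide whether it applies.

Run the series again in the minimal construct. A substitution that full-length Boi1 tolerates at 37°C can prevent growth when the PH domain stands alone.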